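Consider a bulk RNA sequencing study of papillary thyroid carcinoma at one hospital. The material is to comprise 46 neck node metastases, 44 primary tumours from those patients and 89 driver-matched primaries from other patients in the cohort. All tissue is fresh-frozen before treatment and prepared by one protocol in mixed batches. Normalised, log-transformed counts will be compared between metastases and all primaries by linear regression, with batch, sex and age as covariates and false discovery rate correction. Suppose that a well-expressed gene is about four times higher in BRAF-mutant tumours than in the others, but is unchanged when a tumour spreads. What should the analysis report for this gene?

Let's put the gene on a log2 scale, where BRAF-mutant tumours sit two units above the rest. The expected difference between metastases and primaries is then two times the difference in their BRAF-mutant fractions.

We might worry that adding 89 primaries from other patients shifts that fraction, since driver is absent from the regression. To create even a 1.5-fold artefact, we would need an imbalance of about 30 percentage points. But the 44 primaries from the same patients should share their metastases' drivers, and the other 89 are matched on driver. A leftover imbalance of five points would give only 0.1 log2 units, or about 7%. Other differences between patients add scatter, with no reason here to push this gene in one direction.

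We could also ask whether ignoring the pairing and the driver distorts the test. Both leave variation in the residuals that has actually been balanced across the groups, so the test should be somewhat conservative. Including them would improve precision, but omitting them won't manufacture an effect.

Finally, lymphoid tissue could dilute tumour transcripts in the nodes. That would require substantially lower tumour content than in the primaries, and nothing given indicates such a gap or that this gene is confined to carcinoma cells.

We should therefore expect a log fold change near zero and no significant difference after false discovery rate correction. The fourfold BRAF effect will appear as spread within both groups.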